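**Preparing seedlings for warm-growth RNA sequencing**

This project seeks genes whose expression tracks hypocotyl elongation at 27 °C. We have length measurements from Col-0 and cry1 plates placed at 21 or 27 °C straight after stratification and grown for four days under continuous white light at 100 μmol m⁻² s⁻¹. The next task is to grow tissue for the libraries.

1. Settle intensity, schedule and photoperiod together before sowing. Repeating the existing conditions would mean sequencing a wild type that barely elongates with warmth, because CRY1 restrains young seedlings in bright light.
2. For warmth from germination, lower the light to about 10 μmol m⁻² s⁻¹, where length should more than double. To stay at 100, grow everything at 21 °C for four days, then move half to 27 °C for four more. This should roughly triple length or better.
3. Reconsider these changes if you adopt 8-hour days, since wild type can then respond strongly in bright light from the start.
4. Remeasure cry1 under the chosen conditions. Its percent response exceeds wild type's in the existing setup but falls below it in both options in step 2, so labeling its libraries "hyperresponsive" could mislead.
5. Confirm elongation before extracting RNA, because the intensity guidance comes from one laboratory. Calculate 100 × (L27 − L21)/L21 from mean lengths, using at least 30 seedlings per group and three biological replicates.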